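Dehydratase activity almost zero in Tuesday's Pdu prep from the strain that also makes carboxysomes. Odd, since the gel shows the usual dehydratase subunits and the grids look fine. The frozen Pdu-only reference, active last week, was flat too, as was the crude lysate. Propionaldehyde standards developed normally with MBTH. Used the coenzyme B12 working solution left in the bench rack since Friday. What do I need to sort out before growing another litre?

Replace the coenzyme B12 working solution first, because it has very likely been destroyed by light since Friday. Adenosylcobalamin photolyses to hydroxocobalamin, which can't support catalysis and also binds and inhibits the dehydratase. The flat reference points to a shared assay problem, and the normal standards clear the MBTH detection step. Tuesday's prep is probably fine, so keep it cold and hold off on the litre.

Dissolve fresh adenosylcobalamin from powder under dim or red light and wrap the tube in foil. Check the label, since cyanocobalamin won't substitute. Use your usual final concentration, typically 15 to 20 µM, add it last to start the reaction and keep the tubes dark until quenched.

Test a fresh aliquot of the reference and Tuesday's prep, each with new B12, old B12 and none. Use enzyme that has never met the old solution, because inactive cobalamin binds tightly and adding fresh coenzyme won't readily rescue it. If both samples work only with the new solution, you have your answer and can carry on with this prep.

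If the reference stays flat, remake the 1,2-propanediol and assay buffer, making sure that potassium is present (about 50 mM KCl, pH 8), as the enzyme needs it. Confirm that the incubation is at 37 °C, and spike propionaldehyde into a complete reaction to check that nothing in the mix suppresses the colour. After that, try another lot of B12 and another reference aliquot.

Only if the reference recovers and Tuesday's prep doesn't should you suspect the prep. In that case, retest the crude lysate. Activity there points to damage during purification, while none makes it worth comparing 50 mL cultures of the dual and Pdu-only strains before scaling up.

Freeze the new B12 as single-use aliquots in foil or amber tubes at −20 °C, discard thawed leftovers, and run the reference first on each assay day so that a bad reagent costs you only one tube.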